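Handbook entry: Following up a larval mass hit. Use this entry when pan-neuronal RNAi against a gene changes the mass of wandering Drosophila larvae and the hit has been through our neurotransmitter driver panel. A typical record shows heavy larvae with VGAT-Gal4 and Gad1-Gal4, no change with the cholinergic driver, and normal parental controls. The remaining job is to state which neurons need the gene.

1. Stain each driver's reporter pattern for GABA and Ilp2, including when growth first diverges. The common lines cover different, only partly GABA-positive populations, and VGAT-Gal4, unlike Gad1-Gal4, includes the growth-regulating insulin-producing cells (IPCs). Their agreement may therefore be coincidental.
2. Run Ilp2-Gal4 knockdown even if insulin readouts are normal, because IPCs seem able to alter size by other routes. Remember that this driver also weakly labels some nerve cord neurons.
3. Combine VGAT-Gal4 and the hairpin with Ilp2-LexA and LexAop-Gal80. This spares IPCs specifically, whereas pan-neuronal Gal80 and tsh-Gal80 cannot distinguish them from other brain neurons.
4. Confirm restored protein in IPCs. Protection may be incomplete in roughly one larva in five, imitating a second site.
5. Weigh knockdowns and matched controls with and without subtraction, separating the sexes because their responses can differ. Complete rescue implicates IPCs, partial rescue suggests multiple sites, and none points elsewhere. Your gene may not act in IPCs.
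6. Record the requirement by driver name. Writing "GABAergic" takes an intersectional experiment validated by GABA staining, since other GABA-negative neurons remain candidates.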